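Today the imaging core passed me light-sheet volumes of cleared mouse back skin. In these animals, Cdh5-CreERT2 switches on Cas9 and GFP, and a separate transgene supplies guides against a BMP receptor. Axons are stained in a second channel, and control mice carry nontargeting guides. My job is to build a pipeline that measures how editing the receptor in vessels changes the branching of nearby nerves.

Most people would first segment every GFP tube as a vessel and compare nerve branching around those tubes. I can't trust that mask. The perineurium around nerve bundles is tubular, expresses VE-cadherin and recombines with this driver. It will get Cas9 too, and receptor loss there can alter branching. Nontargeting guides won't tell me which cell was responsible.

I'll ask for thick sections from the same tamoxifen regimen, stained for CD31, neurofilament and S100β. In individual confocal planes, I'm looking for GFP walls without CD31 that surround axons and Schwann cells. Large bundles are the place to look, as fine endings mostly lack these sheaths. VE-cadherin staining would mark both kinds of tube. If GFP is dim, I'll amplify it with an antibody.

Then I need receptor expression and editing measured in GFP-sorted cells, with no CD31 enrichment to throw the sheath away. Krt19, Slc2a1, Itgb4 and Perp without Pecam1 will identify perineurium, however much it resembles a vascular progenitor computationally. I can relax if it and the other labeled non-endothelial cells never express the receptor or keep it intact.

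Otherwise, no improvement in segmentation will answer the question, and we need to move Cas9 under another driver. Krt19-CreERT reaches perineurium and leaves skin vessels alone. Its labeling is patchy, so whole-volume averages would dilute any effect. I'll count branch points per GFP-positive nerve structure in both guide groups. Hair cycle stages must match because nerves remodel, and someone must check follicle shape and cycling because follicles will be edited too.

Seeing the same change would support the sheath, while seeing nothing could mean too few edited cells. A vascular claim needs its own driver, confirmed to miss perineurium. Little is known beyond one receptor, so I'll allow for either direction. For now, my report will assign any effect to Cdh5-expressing cells and say that endothelial and perineurial contributions remain unseparated.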